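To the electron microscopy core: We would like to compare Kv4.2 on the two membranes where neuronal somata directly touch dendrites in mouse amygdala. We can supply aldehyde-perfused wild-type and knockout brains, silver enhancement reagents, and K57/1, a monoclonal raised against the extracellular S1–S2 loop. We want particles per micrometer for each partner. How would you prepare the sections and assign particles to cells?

Most people would ask first about specificity, but your knockout brains give us a direct test of that.

The harder issue is that deciding who owns a particle between closely apposed membranes requires knowing on which side of its own membrane the label sits. An immunogen only suggests the answer. An assignment rule built on the wrong side will consistently drop real label or credit it to a neighbor.

For your contacts, the loop's position would lead us to count grains in the intercellular cleft and treat those beneath a membrane as strays. We would undercount both partners, and might attribute one cell's channels to the other.

K57/1 actually labels the cytoplasmic side in aldehyde-fixed rodent amygdala. This behavior is unexplained, and described only qualitatively, so we will confirm it in your material before setting the rule.

Please perfuse with 4% formaldehyde, 0.05% glutaraldehyde and picric acid. We will cryoprotect in sucrose, freeze-thaw, and process both genotypes together. Please also send an antibody against the intracellular C-terminus for parallel sections. Using sharply cross-sectioned membranes away from the contacts, we will measure particle distances in both directions. The two antibodies should agree, and the knockout should lack the label. Provided they do, we will assign each membrane-associated particle to the cell whose inner surface it lines, list cleft particles separately as ambiguous, and divide each partner's count by its membrane length.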